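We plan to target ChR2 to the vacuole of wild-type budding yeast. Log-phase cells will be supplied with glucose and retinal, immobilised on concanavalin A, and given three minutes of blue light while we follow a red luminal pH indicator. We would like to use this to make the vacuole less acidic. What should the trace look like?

Your channel will share a membrane with a well-fuelled pump. In that arrangement, letting positive charge escape can reduce the voltage restraining the pump, so that more acid enters than leaves.

Glucose keeps yeast V-ATPase assembled and active, so your vacuoles might become more acidic, and you might mistake that for a faulty indicator. This is only a suspicion. It happens in HEK293T lysosomes, probably for that reason, but yeast could strike a different balance.

With the pump running, proton permeability cannot tell you the direction. In those human cells, ChR2 alkalinises only under V-ATPase blockade. Record your trace with and without a V-ATPase inhibitor, while some gradient remains, and treat a reversal as implicating the pump. For a drug-free rise, try the chloride pump NpHR3.0 at 594 nm, which works in those lysosomes. Verify its vacuolar targeting, and look for brightening of luminal pHluorin before relying on it.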